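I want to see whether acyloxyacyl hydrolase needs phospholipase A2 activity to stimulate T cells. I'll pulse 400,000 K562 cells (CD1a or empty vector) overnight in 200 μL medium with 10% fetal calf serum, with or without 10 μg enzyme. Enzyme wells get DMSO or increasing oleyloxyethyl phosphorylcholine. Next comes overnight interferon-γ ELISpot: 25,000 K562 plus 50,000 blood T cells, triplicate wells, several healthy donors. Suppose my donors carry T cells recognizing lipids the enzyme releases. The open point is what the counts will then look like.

I'm expecting the enzyme to release lipids during the pulse, CD1a to present them, and responsive T cells to make spots. K562 cells have very little classical HLA, so alloreactivity should be low. Empty-vector wells will show the remaining background, and untreated CD1a wells will add the response to resident lipids.

Could the inhibitor lower counts just by harming cells? Oleyloxyethyl phosphorylcholine is a lysolipid-like amphiphile, so at high enough concentrations it could damage membranes. But 10% serum binds much of such a compound, and washing the K562 cells before plating, which I'd do, leaves the T cells little exposure. To mimic inhibition, it would have to disable much of the presentation while the cells were being pulsed. That seems unlikely at low micromolar doses, though possible at the top of a wide titration. It would also tend to drag counts below the untreated CD1a baseline.

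I also wonder whether the compound acts where I intend. It is used against secreted phospholipase A2, whereas this enzyme is a serine hydrolase, and a single-chain lipid might also occupy CD1a. As a substrate analogue it can plausibly compete for the enzyme, although serum will raise the dose needed. Inhibitor-only CD1a wells and a lipid cleavage assay in the same medium would separate these possibilities, and I'd want them before attributing a fall, or a flat curve, to the enzyme's catalysis.

My expectation is that CD1a cells with enzyme and DMSO will give the most spots, above untreated CD1a cells, while empty-vector counts stay low and change little. Provided the inhibitor reaches an effective concentration, the extra spots should decline with dose toward the untreated CD1a baseline rather than zero, with the size of the effect varying among donors. That selective loss, with viability and baseline responses preserved, would support a requirement for phospholipase activity.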